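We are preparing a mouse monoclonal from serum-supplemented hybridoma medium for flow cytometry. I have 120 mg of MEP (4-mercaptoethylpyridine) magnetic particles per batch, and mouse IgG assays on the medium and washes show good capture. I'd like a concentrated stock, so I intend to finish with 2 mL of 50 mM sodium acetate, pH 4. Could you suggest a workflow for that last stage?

I would increase both the buffer strength and the volume. Your plan puts the particles at 60 mg/mL, and even at 20 mg/mL, 50 mM acetate may recover under a fifth of what bound. Dropping below pH 4 is unlikely to make up the difference.

1. Plan on 6 mL of 0.5 M acetate, pH 4, with ten minutes of thorough mixing. That could release around 75%, against roughly half if you kept to 2 mL.
2. Before committing a batch, test small portions at 20 mg/mL in 0.05, 0.1, 0.5 and 1 M acetate. Reports are mixed, and your monoclonal may differ from the rabbit antibodies behind these estimates.
3. Score each as eluted mouse IgG divided by (input minus unbound minus washes). Inspect the eluates by SDS-PAGE too, because stronger acetate can bring off more serum albumin, which would inflate an absorbance reading.
4. Use the mildest condition with acceptable yield, and repeat the elution if necessary.
5. Neutralize, exchange into PBS, and concentrate by ultrafiltration to make your stock.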